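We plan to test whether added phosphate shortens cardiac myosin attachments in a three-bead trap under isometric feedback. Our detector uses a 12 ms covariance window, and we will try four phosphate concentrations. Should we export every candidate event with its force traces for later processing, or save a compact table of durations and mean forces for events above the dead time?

The table would make one indicator's judgement of each ending final. If an indicator flickers during a continuing event, it manufactures short events, and deleting the smallest pieces cannot restore the original.

Your indicator, covariance, can jump briefly under feedback although myosin remains attached, even reaching its unbound level. The table would therefore understate lifetimes. Should the jumps vary with phosphate, which is unknown, you could mistake them for an effect on detachment.

So export everything, and inspect each gap first. Join the candidates on either side only when the gap lasts under 24 ms, twice your window, and motor-bead force never returns to baseline within it. A short gap in which force does relax should stay, as it may be a real release and rebinding. Only after joining should you apply the 24 ms dead time and tabulate durations and forces.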